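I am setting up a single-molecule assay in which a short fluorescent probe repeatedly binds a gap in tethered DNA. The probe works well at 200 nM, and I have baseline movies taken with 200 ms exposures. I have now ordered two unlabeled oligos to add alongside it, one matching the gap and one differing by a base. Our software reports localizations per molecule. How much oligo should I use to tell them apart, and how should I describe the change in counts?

Plan to extract event durations as well as counts. Localizations reflect how often the probe arrives multiplied by how long it stays, and a matching oligo can reduce both without a designed toehold. Describing the whole decline as occupied gaps would then exaggerate blocking.

First, run each oligo separately at zero and at several levels from 100 to 600 nM. The top level gives a threefold excess over your probe, a sensible starting candidate.

Second, link localizations into events and fit their durations at each level. With two exponential populations a₁ and a₂, use τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). Plot 1/τ against concentration, expecting a rise for the matching oligo. If it is linear, the slope gives an apparent rate constant for the extra departures.

Third, tabulate event frequency. Repeat at 50 ms, since abbreviated events can vanish in longer frames, and end with probe alone to reveal lost sites.

Finally, choose the level with the clearest count contrast between the oligos, and report both contributions. Experience elsewhere is uneven, so confirm the shortening in your buffer. Unchanged durations would justify blocking alone.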